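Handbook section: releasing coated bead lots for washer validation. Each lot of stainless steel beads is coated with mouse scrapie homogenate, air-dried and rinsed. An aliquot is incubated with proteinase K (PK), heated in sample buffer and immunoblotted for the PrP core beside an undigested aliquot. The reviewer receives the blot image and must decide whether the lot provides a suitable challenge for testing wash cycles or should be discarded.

Accept lots whose PrP survives a digestion that clears matched uninfected beads, even when the bands have not moved.

1. Process uninfected beads alongside every lot. Both must show distinct PrP without PK, because losing a barely visible band proves little.
2. Require PK to clear the uninfected beads, titrating it if necessary. This excludes protection of normal PrP by the steel alone.
3. Run both free homogenates with and without PK. The uninfected one must clear and the infected one must drop 6–8 kDa, confirming normal digestion.
4. Count surviving bands on the lot at either position, with no fixed recovery ratio. PrP digested on steel can simply weaken in place, so demanding a shift would discard usable lots.
5. Record that pattern and score washed beads the same way, against water and sodium hydroxide treatments. Otherwise, an ineffective cycle could pass.
6. Check each new strain or surface with these controls and a real-time quaking-induced conversion assay, because unshifted survival has only limited, qualitative support.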